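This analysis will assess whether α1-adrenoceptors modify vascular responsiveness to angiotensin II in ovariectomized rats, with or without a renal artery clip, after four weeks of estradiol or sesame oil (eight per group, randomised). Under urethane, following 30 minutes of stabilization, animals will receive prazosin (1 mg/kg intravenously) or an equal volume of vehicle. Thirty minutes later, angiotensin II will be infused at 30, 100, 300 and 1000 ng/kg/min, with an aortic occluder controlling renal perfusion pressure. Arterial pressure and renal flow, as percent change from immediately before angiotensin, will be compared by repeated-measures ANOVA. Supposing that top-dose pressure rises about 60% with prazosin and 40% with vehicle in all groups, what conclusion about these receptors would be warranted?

I'll follow the pressure from baseline to the final percentage. Under urethane, resting pressure depends substantially on sympathetic tone, and 1 mg/kg prazosin blocks most of its α1 component. Pressure will still be low thirty minutes later, exactly when the reference value is taken. That fall disappears from the reported response but remains in its denominator.

Is it large enough? As a rough example, a vehicle rat rising from 100 to 140 mmHg gains 40%, while a prazosin rat rising from 67 to 107 gains 60%. Both rose 40 mmHg. A fall of a quarter to a third is plausible at this dose, so it could explain most or all of the difference, and would do so in every group. The occluder doesn't rescue the renal comparison, because it can limit rises in perfusion pressure but cannot restore a lowered baseline.

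I therefore couldn't conclude that α1-adrenoceptors restrain angiotensin responsiveness. Most likely they support resting pressure, and blocking them inflates the percentage. I'd compare pressures before and after prazosin, absolute increments at each dose, and renal resistance. Claiming altered responsiveness would need a baseline-matched comparison, such as controls lowered equally with a non-adrenergic vasodilator.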